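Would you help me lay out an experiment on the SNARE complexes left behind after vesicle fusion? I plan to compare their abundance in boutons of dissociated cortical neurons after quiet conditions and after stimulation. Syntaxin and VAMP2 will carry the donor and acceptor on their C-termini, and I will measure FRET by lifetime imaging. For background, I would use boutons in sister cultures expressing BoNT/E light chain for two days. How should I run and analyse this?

Your background is suitable. Toxin-treated boutons mislead when the tags are on the N-termini. In that arrangement, cortical boutons stay about 12–16% bound after the third SNARE is cleaved, and zero has to come from donor-only boutons. Your tags are on the C-termini of syntaxin and VAMP2, where they report post-fusion complexes. Exocytosis supplies those complexes, and with BoNT/E their signal falls to about zero in boutons as well as shafts. You can proceed as planned.

1. Prepare quiet, stimulated and BoNT/E-treated coverslips from the same plating. Give the light chain its two days, and image all groups at the same culture age.
2. Keep acceptor expression near endogenous levels and matched across groups, since acceptor abundance affects how much donor is bound.
3. Confirm cleavage on a spare treated coverslip, using an antibody that recognises only intact SNAP-25. This is the routine check that the reagent worked.
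4. Use the same temperature, medium and acquisition settings throughout. Keep the delay between stimulation and imaging constant, because cells disassemble post-fusion complexes over time.
5. Select boutons by shape or an independent marker, so that their FRET values do not influence which ones you include.
6. Fit each decay with a long, unbound component and a short, bound component, using the same two lifetimes for all groups. The bound fraction is the short component's amplitude divided by the sum of the two amplitudes.
7. For each plating, subtract the mean bound fraction of BoNT/E-treated boutons from the quiet and stimulated means.
8. Compare those corrected values across independent platings, treating the plating as the replicate, because boutons from one culture are not independent.

Use the BoNT/E boutons as your zero, and report stimulated minus quiet as the activity-dependent change in post-fusion complexes.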